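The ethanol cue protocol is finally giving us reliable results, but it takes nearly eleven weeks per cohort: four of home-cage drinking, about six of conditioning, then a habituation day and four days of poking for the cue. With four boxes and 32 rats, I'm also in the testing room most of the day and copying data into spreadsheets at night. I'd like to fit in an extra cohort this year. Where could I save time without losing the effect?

I'd overlap cohorts before shortening a protocol that has only just become reliable. Home-cage drinking needs no boxes, so starting the next cohort during the last four weeks of the current one gives you a cohort every seven weeks, provided you have the housing.

Then make these changes, in order:

1. Automate the data handling. A script that reads the raw files, looks up each rat's assignment and plots the results should give you your evenings back. Validate it against a cohort you entered by hand.
2. Streamline your eight daily squads with preloaded session settings and a second set of trays, and share changeovers with a trained student. Borrowing four more boxes would halve the running day.
3. Check when home-cage intake levels off, and cut to three weeks if it is already stable by then.

I'd keep all four test days. With ethanol cues, the active-hole preference may not appear until the second, third or fourth session, even after habituation. The timing may differ between labs, so reanalyse your existing data using only the first two test days, and drop the other two only if the effect is there in every cohort.

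Leave conditioning and the intertrial intervals alone. The cue may keep gaining value after port entries plateau, as sign-tracking to alcohol cues can emerge late, and crowding trials tends to weaken conditioning. Keep the habituation day too, since it costs so little. If you do shorten anything, change one phase per cohort so that you can trace any loss of effect.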